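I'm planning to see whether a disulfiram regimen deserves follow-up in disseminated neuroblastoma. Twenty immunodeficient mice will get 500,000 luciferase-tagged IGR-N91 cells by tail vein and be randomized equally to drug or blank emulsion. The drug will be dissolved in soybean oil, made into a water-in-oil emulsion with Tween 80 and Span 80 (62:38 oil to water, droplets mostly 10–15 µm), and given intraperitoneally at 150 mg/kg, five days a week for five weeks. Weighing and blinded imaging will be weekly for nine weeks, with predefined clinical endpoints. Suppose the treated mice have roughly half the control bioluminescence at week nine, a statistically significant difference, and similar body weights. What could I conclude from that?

My first thought is whether the disulfiram gets out of the oil. It is lipophilic, so the emulsion could act as a depot and leave some of the dose unabsorbed. But that would weaken an effect, and it could hardly create a difference from blank emulsion. It matters for stating the true exposure, without undermining a positive result.

I also wonder whether the light could fall without the tumour shrinking, through interference with luciferase or luciferin absorption. That would have to halve the signal four weeks after the last dose. Little active drug should remain by then, and both groups have had the same oil and surfactants in the peritoneum, so I think it unlikely.

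I would conclude that this regimen probably reduces disseminated tumour burden, by roughly half as judged by imaging at week nine, and deserves follow-up. Similar weights suggest no gross toxicity, though they don't exclude liver or nerve injury. The effect is modest, equivalent to about one tumour doubling, and does not establish regression or longer survival. I would next confirm burden by histology, measure drug metabolite exposure, and test survival in a second neuroblastoma model.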